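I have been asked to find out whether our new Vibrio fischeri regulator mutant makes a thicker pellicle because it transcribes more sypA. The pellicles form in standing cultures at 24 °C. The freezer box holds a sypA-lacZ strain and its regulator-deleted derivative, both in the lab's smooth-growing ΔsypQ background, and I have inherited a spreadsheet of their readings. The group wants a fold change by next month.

Those strains tell me what the regulator does when polysaccharide synthesis is broken. If the mutations interact, I could see a doubling where normal cells show almost nothing, although both strains lack sypQ. I will put the same single-copy reporter into wild type and mutant with syp intact, grow them standing at 24 °C, and disperse pellicle and liquid together. Their mutant-to-wild-type ratio, with its confidence interval, is my answer. The freezer pair goes alongside purely to test for interaction, since the evidence is too thin to predict one for this regulator.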